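Dear colleague,

A single unreadable base can get a position struck from a comparison of a hundred genomes, if the analyst insists on complete data. Variable positions fail most often, so the survivors understate genetic diversity. A rule for keeping things misleads whenever it is tied to the property under study. I thought of this on reading your question.

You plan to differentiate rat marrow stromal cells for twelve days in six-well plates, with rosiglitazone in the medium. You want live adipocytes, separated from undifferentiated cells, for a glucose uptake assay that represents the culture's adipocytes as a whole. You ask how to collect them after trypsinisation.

Any collection needs its own rule for keeping. Your cells correspond to the genomic positions, and "keep what floats" would be the filter. Because buoyancy depends on fat content, you could assay only the fattest cells and call their uptake typical.

For rat cells this is only a suspicion. Human marrow cultures can yield floating adipocytes, yet mouse OP9 stromal cultures induced for six days put all stages in the pellet, even cells above 35 µm. Nobody knows why they differ.

So reserve a mixed, unspun aliquot, spin the rest gently, and compare adipocyte counts and diameters at both top and bottom against it. Harvest and wash a floating layer if one forms. If many adipocytes sink, recover them by gentle size sorting.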